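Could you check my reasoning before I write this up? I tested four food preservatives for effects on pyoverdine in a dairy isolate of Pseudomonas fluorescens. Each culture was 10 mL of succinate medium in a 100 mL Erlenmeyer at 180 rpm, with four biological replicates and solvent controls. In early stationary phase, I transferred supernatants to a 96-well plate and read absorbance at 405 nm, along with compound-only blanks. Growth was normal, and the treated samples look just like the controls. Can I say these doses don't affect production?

The usual approach is to compare signal per unit of culture density with the solvent control and accept a flat result. That can mislead when the bacteria grow in microplate wells, where limited oxygen may already hold down pyoverdine and conceal inhibition. Such negatives need retesting in shaken flasks filled to one-tenth of their volume.

Your cultures grew as 10 mL in 100 mL flasks, so they already meet that condition. The plate only held supernatant for reading and could not have influenced production. Go ahead with the ordinary analysis.

1. Subtract the matching blank from each absorbance, and divide by that culture's density.
2. For each preservative, divide the treated mean by the solvent control mean to get R. Percent reduction is 100 × (1 − R).
3. Calculate a confidence interval for R from the biological replicates.

If the intervals exclude a change you would consider meaningful, report no substantial effect, naming the strain, doses, medium, fill volume and shaking speed. If an interval is too wide, call that result inconclusive.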